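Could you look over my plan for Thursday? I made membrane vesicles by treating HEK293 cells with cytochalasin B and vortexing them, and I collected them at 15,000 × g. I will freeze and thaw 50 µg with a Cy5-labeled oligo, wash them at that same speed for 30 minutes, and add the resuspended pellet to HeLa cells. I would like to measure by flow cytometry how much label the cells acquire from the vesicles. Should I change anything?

A hasty verdict would reject your wash and leave unnecessary free oligo in the wells. Cleanup is hazardous when small preps of natural vesicles are ultracentrifuged after loading, which can erase almost all their signal. Yours are cytochalasin-B-induced vesicles, which pellet well at 15,000 × g, so that concern does not apply.

Go ahead as planned. Spin for 30 minutes, discard the supernatant, and resuspend the pellet in medium. Incubate it with the HeLa cells for four hours, rinse them, and compare their fluorescence with untreated and oligo-only wells.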